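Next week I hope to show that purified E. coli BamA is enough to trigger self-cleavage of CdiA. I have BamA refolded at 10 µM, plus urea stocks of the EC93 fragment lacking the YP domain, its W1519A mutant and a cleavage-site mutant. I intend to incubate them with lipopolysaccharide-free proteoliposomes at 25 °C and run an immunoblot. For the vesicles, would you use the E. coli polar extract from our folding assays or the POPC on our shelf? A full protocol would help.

Get DMPC (14:0 phosphatidylcholine) and use it in place of either. Cleavage can be undetectable in polar extract, and unsaturated phosphatidylcholine, the class that POPC belongs to, gives no detectable cleavage at this temperature. Either choice could make good proteins look inactive. Extract's success in your folding assays validates it only for folding. DMPC may work because its thickness resembles that of the outer membrane, but the reason is unknown.

1. Sonicate a 20 mg/ml DMPC suspension. Mix 40 µl with 200 µl of 10 µM refolded BamA in Tris-buffered saline (TBS, pH 8.0) containing 0.03% dodecyl maltoside.
2. Make a parallel mixture with the same buffer and detergent but no BamA, and treat it identically throughout. You need these empty liposomes because some cleavage occurs in DMPC without receptor.
3. Dilute each mixture with 8 ml of TBS and leave it on ice for 30 minutes.
4. Ultracentrifuge for two hours, resuspend each pellet in 200 µl, and sonicate until translucent.
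5. Dilute the fragment from urea to 1 µM in a reaction containing about 2.5 µM reconstituted BamA. Set up the same reaction with an equal amount of empty liposomes, and run both mutants with the BamA vesicles.
6. Remove a starting sample, then incubate for four hours at 25 °C. Use a controlled block, since DMPC melts near 24 °C and bench temperature can drift across that point.
7. Immunoblot the samples and calculate cleaved signal divided by cleaved plus intact signal.

Expect over 70% cleavage with BamA and about 10% with empty liposomes. W1519A, which is defective in receptor binding, should fall to background, and the cleavage-site mutant should stay intact. If BamA adds nothing, check its recovery, folding and orientation, then its binding to the fragment. If the controls behave and BamA gives a clear increase, conclude that it is sufficient to trigger cleavage in DMPC vesicles.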